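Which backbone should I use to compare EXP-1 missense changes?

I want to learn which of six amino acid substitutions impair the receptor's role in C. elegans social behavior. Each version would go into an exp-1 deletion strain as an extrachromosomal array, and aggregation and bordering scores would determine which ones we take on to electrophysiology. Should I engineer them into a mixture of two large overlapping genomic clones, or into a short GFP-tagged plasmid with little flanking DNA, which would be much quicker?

A rescue score arises from two things together: whether the protein works, and whether the injected DNA supplies it adequately. You can blame a substitution for poor rescue only when the unaltered version of the same DNA restores the behavior.

That makes the two large clones the right choice. A compact GFP-tagged exp-1 construct lacking the mapped interval, which lies downstream in abts-3, fails to rescue social behavior even without a substitution. On such a backbone, all six changes could look damaging. The overlapping fosmid pair, spanning 70 kb, rescues both aggregation and bordering, although neither clone is effective alone.

Distant regulatory elements or protection from silencing might explain this, but the pair also doubles the fosmid DNA and adds neighboring genes. Treat the whole mixture as your reagent.

1. Reproduce the working control first, because everything else depends on it. Inject WRM0620bF02 and WRM066cE09 at 10 ng/µL each with Pelt-2::GFP at 4.5 ng/µL. Expect consistent rescue of both behaviors.
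2. Make a version of the pair with exp-1 disrupted wherever it occurs. Confirm that rescue is lost, so you know the assay reports on exp-1.
3. Introduce each substitution into every clone that carries the affected codon, and verify the edits. A remaining wild-type copy could hide a defect. Leave the gene untagged and the flanks intact.
4. Inject each version with the same fosmid concentrations, total DNA and marker as the control.
5. Score aggregation and bordering in at least three independent lines per version, alongside the intact and disrupted pairs. Arrays vary, so a single weak line should not condemn a substitution.
6. Treat versions that rescue like the intact pair as functional at array dosage, and take those that consistently rescue poorly on to electrophysiology.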